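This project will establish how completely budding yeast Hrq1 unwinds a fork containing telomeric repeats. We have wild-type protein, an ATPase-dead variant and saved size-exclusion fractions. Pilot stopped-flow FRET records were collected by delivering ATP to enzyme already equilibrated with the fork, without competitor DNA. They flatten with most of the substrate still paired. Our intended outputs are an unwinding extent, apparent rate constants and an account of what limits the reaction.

Primary comparison. We will interpret no plateau until both orders of addition have been measured. Exposing Hrq1 to DNA first can cost about half the attainable yield while producing convincing curves, so more pilot replicates would not answer our question.

One arm will preincubate enzyme with fork and receive ATP. The other will preincubate enzyme with ATP and magnesium and receive fork. Both will wait five minutes at 37 °C and finish at 2 mM ATP, 10 mM magnesium, 100 nM protein and 2 nM DNA.

Estimation. Normalized records will be fitted to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unsupported second phase. The main outcome is the difference in A1 + A2 between arms. Rates will also be compared.

Decision rule. A reproducible increase that is absent with the ATPase-dead variant will mean that the pilot understated activity. Agreement between arms will direct us to reannealing, inactivation and ATP depletion.

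Supporting analyses. We will vary preincubation length and ATP, allowing for inhibition at high ATP and calculating prior consumption as basal kcat × syringe enzyme concentration × time. Column fractions will be assayed individually, since a gain in monomers would argue against oligomer dissociation as the sole cause. The 3′ and 5′ tails will be varied independently. To assess dependence on rebinding, preformed complexes will receive excess single-stranded DNA along with ATP. Any strand used to block reannealing will be treated as a possible enzyme trap.

Reporting and limits. Each extent will be labeled with order, substrate and turnover regime. ATP-first rates incorporate DNA association and will not stand in for preloaded single-turnover rates. Reannealing may constrain either arm. Because the mechanism is unknown and the evidence concerns one helicase, we will neither assign a cause from this comparison nor generalize to relatives.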